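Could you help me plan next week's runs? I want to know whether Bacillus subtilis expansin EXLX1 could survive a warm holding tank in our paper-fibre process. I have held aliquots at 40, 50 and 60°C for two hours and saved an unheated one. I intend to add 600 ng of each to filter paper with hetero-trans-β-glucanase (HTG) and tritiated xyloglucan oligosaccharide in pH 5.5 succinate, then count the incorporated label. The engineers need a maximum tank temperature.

Your unheated sample would probably look dead in that buffer, leaving no activity for heating to remove. Although HTG works fastest at pH 5.5, expansin adds almost nothing there. Its effect is largest at 4.5 and moderate around 6–6.8.

Spend your first run on unheated protein versus buffer, in triplicate, at pH 4.5, 5.5, 6 and 6.8. Subtract inactive-HTG blanks and take the expansin-to-buffer ratio. Use whichever pH reliably gives the biggest ratio with counts comfortably above the blanks.

Put 0.33 mg/ml bovine serum albumin in every tube. Otherwise, denatured protein might pass for surviving expansin by reducing HTG's immobilisation on the paper. The real effect persists even with about a thousandfold excess of albumin.

Next, assay the cooled aliquots for 24 hours at 22°C beside an unheated dilution series. Read surviving activity from that curve, without assuming proportionality, and report the hottest treatment that meets the engineers' requirement.

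Nobody should treat this as an established heat-stability test, so check it with known blends of unheated and fully inactivated protein.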